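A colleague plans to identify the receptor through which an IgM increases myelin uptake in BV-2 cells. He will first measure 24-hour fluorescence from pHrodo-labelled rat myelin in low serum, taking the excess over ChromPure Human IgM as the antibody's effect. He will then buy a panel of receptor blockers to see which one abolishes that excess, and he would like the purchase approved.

He could end up seeking a receptor for stimulation that does not exist. His control depresses this signal, so even an inactive antibody can show an excess.

Every plate needs vehicle wells with cells and myelin beside both IgMs. Across at least three independent experiments, he should report background-subtracted antibody/vehicle for stimulation, antibody/control for specificity and control/vehicle for suppression, with confidence intervals calculated from log ratios. Approve the blockers once the first two intervals lie above 1, and make the gain over vehicle the effect to be blocked.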